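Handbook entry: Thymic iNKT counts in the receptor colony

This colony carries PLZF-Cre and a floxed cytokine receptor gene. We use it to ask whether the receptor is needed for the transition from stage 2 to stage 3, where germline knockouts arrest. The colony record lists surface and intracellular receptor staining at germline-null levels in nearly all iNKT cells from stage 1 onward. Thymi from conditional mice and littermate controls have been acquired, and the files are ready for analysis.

1. Proceed with the standard comparison. PLZF-Cre can mislead when slow or partial excision leaves protein present at the step under study, but the recorded staining shows that this receptor is gone before stage 2.
2. Compare absolute counts and stage frequencies between genotypes, because percentages alone can hide cell loss. Treat each mouse as one replicate.
3. Read the outcome as usual. A stage 3 deficit supports a requirement for the receptor. Normal counts indicate that the transition can proceed without it, because the cells lacked it at the time.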